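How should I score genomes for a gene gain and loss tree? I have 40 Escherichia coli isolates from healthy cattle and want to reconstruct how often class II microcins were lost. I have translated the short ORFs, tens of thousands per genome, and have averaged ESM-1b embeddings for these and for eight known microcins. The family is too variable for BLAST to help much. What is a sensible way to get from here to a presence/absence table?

Most people would take the best cosine matches and enter a zero wherever none looks convincing. Against a whole genome, however, cosine can miss a real microcin with all eight queries, and your tree would then show losses that never happened.

Rank by Manhattan distance instead, d = Σ|qᵢ − xᵢ|, where q is the query vector and x is the ORF vector, with the smallest first. Euclidean distance does about as well. Leave the vectors unscaled, because Euclidean distance on unit vectors gives you the cosine order again.

The evidence is limited and other labs report mixed results, so test this first. In a full genome with a known microcin, the other queries should place it in their top five.

Then favor ORFs that come first or second for several queries, with a gap behind them. Many will be false, so look for a double-glycine-type leader and neighboring export genes. Enter "not detected" only once the control passes. If a separate search finds the peptidase-containing ABC exporter but you have no peptide, score that isolate as unresolved.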